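About ninety percent of the radioactivity can survive a long plasma workup while one metabolite of a labelled drug vanishes. It probably decays into another metabolite that keeps the label. Your totals add up, and you miss a compound that barely processed plasma would reveal.

Now take worms, warmed with detergent and an enzyme to open their tough skins. You recover the usual amount of RNA, but in pieces, probably because it is attacked during that slow digestion. In both cases, the quantity holds steady while time changes the form.

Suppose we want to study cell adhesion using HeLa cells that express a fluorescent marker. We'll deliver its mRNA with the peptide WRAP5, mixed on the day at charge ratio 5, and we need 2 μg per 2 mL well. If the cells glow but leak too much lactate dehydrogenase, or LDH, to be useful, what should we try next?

Notice that our recipe specifies totals, and that we have considered only one moment after mixing. Totals cannot tell you what state mobile ingredients have reached. Total peptide is our radioactivity count, or our RNA yield. The free share, which probably does the damage, may shrink as peptide joins particles or clings to plastic. Judge by fresh material alone and you could discard a workable carrier.

The chemist and the worm biologist should hurry, because they want the original form. We may prefer the later one. WRAP5 particles stored already mixed at 4 °C for 30–90 days cause very little leakage and still express well, though the evidence is slight and the size of the benefit uncertain. So try age next. Keep the composition, refrigerate for a month, and run aged and fresh particles on one plate and one blot. Look for LDH well under 20% of fully lysed cells with adequate expression. If both readings collapse, suspect lost material.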